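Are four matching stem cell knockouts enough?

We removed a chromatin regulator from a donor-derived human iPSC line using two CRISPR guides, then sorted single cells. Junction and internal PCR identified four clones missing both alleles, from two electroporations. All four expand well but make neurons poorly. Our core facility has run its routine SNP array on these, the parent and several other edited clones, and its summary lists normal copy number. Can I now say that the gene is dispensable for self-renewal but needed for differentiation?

Clones like yours are the cells that came through cutting, repair and regrowth. Repair sometimes leaves a long stretch of chromosome with two copies of one haplotype, which is called copy-neutral loss of heterozygosity (LOH). If that happens to make a harmful deletion survivable, regrowth selects it in each electroporation. Four clones can therefore agree, pass PCR and have normal copy number while differing from the parent at thousands of variants. Neither statement is safe yet.

1. Write down how many attempts and screened clones yielded these knockouts. Scarcity is a warning, though plentiful recovery would not clear them.
2. Request the probe-level data for the immediate parent, every knockout, single-allele deletions and other edits made the same way.
3. Keep the SNPs that are heterozygous in the parent, and plot B-allele frequency along every chromosome. This is the decisive step. A stretch where the 0.5 band gives way to values of 0 and 1 indicates LOH.
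4. Check the log R ratio there. It stays near zero for copy-neutral events and drops for losses.
5. Sequence the genomes before declaring them clean, since tracts beside the cut can be shorter than a kilobase and fall between probes. Use alternate reads / total reads for allele balance, and 2 × window depth / median nuclear depth, in roughly 500-base windows, for copy number.
6. Line up tract boundaries and retained haplotypes. Similar LOH rates in controls point to the procedure. A haplotype fixed only in knockouts hints at selection, but four clones cannot prove it.

Knockouts with parental heterozygosity and no other suspect changes support dispensability in your culture conditions. If all have extensive LOH, you know only that those altered cells can live without the gene. To settle the parent's requirement, shut off a covering copy in verified heterozygous cells and sequence any survivors. For differentiation, compare each knockout with its own add-back, remembering that rescue speaks only for that background.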